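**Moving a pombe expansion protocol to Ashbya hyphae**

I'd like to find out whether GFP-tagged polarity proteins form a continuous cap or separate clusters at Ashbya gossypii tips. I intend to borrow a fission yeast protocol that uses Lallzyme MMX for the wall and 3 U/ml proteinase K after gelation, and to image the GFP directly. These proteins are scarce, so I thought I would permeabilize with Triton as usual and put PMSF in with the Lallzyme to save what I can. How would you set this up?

**Best answer**

Take the PMSF out, and tune the wall and protein digestions as a pair. In fission yeast at 3 U/ml proteinase K, PMSF during Lallzyme treatment turns even fivefold expansion into a mixture of unexpanded, distorted and two- to threefold expanded cells. Lallzyme carries weak protease activity, and if that activity makes up for the scant proteinase K, inhibiting it removes digestion you need. Ashbya may need a different balance, and a distorted tip could make a cap look like clusters.

1. Measure your proteinase K activity by tyrosine release from casein. A fresh bottle can be a third below its stated strength.

2. Fix one batch of hyphae and omit Triton before wall digestion. This saves about a third of the signal for one mScarlet-I fusion in fission yeast, though your GFP fusions will need their own retention measurements.

3. Digest with uninhibited Lallzyme for two hours at 30°C. I can't give you a firm dose, so try both 10 and 100 mg/ml with your lot.

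4. Cast the gels, then digest for 30 minutes at 37°C in proteinase K buffer containing 0.2% Triton. Run each wall condition at 3 U/ml and at a higher dose.

5. Expand, and compare brightness, hyphal width and shape, paying particular attention to the tips.

6. With digestion settled, add 0.05% fresh glutathione during gelation. The benefit is modest and varies. Extra glutathione softens the gel without brightening it, and at 0.4% the gel won't set.

7. Retitrate proteinase K on a split batch whenever you alter the wall treatment or lot, with a solvent control for any inhibitor. That includes moving to β-glucuronidase, which can give full expansion without detectable protease but might not do so at your lowest proteinase K dose.

Map your polarity proteins with whichever inhibitor-free condition is brightest while expanding tips and shafts equally.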